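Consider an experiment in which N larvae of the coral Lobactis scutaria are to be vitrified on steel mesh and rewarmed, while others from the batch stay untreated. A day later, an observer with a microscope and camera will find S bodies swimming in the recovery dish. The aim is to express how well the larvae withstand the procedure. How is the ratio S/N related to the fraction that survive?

Let L larvae leave at least one swimmer, averaging k swimmers each. Then S = kL, so S/N = k(L/N). The ratio equals survival only when k = 1. Finding S below N proves nothing about k, since deaths lower L.

There is reason to question k here. The swimmers look normal but hold roughly a third to a half of the usual volume, most likely because larvae crack into motile pieces. Size therefore belongs beside the count.

Take S as the normally shaped, directional swimmers at 24 hours. Photograph them and same-age untreated batchmates with a stage micrometer, in a shallow well with a flat meniscus. Fit ellipses with half-axes b (major) and c (minor). An oblate spheroid gives V = (4/3)πb²c. Compare histograms and medians.

The volume ratio cannot supply k, because shrinkage would also reduce V while leaving k at 1. To test for splitting, vitrify larvae singly and look for more than one swimmer per individual recovery well.

Report S/N as what it measures, swimmers recovered per larva loaded, accompanied by relative volume.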